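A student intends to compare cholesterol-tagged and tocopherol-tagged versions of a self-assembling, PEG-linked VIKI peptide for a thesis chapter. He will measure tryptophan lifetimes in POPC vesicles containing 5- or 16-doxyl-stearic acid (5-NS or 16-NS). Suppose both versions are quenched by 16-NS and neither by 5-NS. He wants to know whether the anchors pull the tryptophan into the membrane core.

**Question 1. Would this result place the tryptophan in the core?**

No. The usual reasoning is that 16-NS carries its quenching group deep in the bilayer, so anything quenched by it alone must also be deep. However, with either anchor, these peptides show that pattern in POPC while their tryptophan stays at least partly exposed to water. Agreement between the two versions adds no support for burial, and he should give a depth for neither.

**Question 2. How should he find out whether water reaches the residue?**

He should pair acrylamide quenching with emission shifts. Acrylamide has little access to the bilayer interior, and a tryptophan entering nonpolar surroundings usually emits further to the blue.

He prepares each conjugate, and the untagged peptide, at 5 μM with and without 0.5 mM POPC vesicles. Exciting at 290 nm, he adds acrylamide in steps and fits I0/I = 1 + Ksv[Q], where I0/I is the ratio of unquenched to quenched intensity and [Q] is the acrylamide concentration. He then finds the emission center of mass of 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC. Retention of most of the buffer Ksv, accompanied by a red shift, indicates at least partial exposure.

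If the readouts point opposite ways, he titrates 16-NS into vesicle-free peptide. Quenching there shows that the probe reaches the residue without a membrane, and he should repeat the measurements on isolated vesicle-bound material.

**Question 3. What else does he need before writing his conclusion?**

He needs evidence of binding that does not rely on tryptophan, because both readouts average bound and free molecules. He titrates each conjugate into di-8-ANEPPS-labeled vesicles, using solvent and the free tags as controls. A drop in the 455/525 nm excitation ratio at 670 nm emission demonstrates interaction, though not the fraction bound. Given that drop and the expected exposure results, he should write that both conjugates interact with POPC and that their tryptophan is, on average, at least partly exposed.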